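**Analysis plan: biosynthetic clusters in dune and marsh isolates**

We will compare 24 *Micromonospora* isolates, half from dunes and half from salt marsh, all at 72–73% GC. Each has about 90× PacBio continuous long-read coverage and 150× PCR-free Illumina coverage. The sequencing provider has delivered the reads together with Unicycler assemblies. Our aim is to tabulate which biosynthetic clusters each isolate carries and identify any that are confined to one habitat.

We will assemble each isolate's PacBio reads independently with Canu, then polish with Illumina reads in Pilon, before scoring any absence. Unicycler starts from a short-read graph whichever instrument supplies the long reads. Clusters poorly represented in that graph could stay missing and imitate a habitat difference.

Such losses vary between laboratories, and evidence above 70% GC is thin, so we will check every isolate. After discounting contaminants and duplicated contig ends, we will calculate size excess as (long-read length − hybrid length) / hybrid length. We will align the assemblies and inspect extra regions for normal PacBio depth with little Illumina depth.

Both assemblies will be annotated and their clusters matched by nucleotide alignment. Split clusters and those at contig ends will be flagged before counting.

For every empty cell in the table, we will map raw PacBio reads to an isolate carrying that cluster. We will score "absent" only when the long-read assembly and raw reads agree. Unresolved cells will read "not detected in this assembly", with the assembler named.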